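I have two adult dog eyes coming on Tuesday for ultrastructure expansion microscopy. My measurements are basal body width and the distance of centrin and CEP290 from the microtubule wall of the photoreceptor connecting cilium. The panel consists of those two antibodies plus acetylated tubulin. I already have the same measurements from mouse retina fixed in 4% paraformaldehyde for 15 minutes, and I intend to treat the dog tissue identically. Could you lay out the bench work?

Your 15-minute fixation is suitable. Dog retina needs a much longer schedule when outer segments must be imaged, because they break and swell after brief fixation. Everything you are measuring lies in the basal body or connecting cilium, and both are adequately preserved by the short treatment. Keeping it also matches your mouse preparation.

1. Dissect away the cornea, lens and vitreous, and immerse the eyecup in 4% paraformaldehyde for 15 minutes.
2. Rinse, take 5 mm punches, and lift the neural retina off the pigment epithelium.
3. Leave the pieces overnight at 37°C in 2% acrylamide with 1.4% formaldehyde, so that proteins can be anchored to the gel.
4. Soak them for 90 minutes in monomer solution lacking initiators, which lets it penetrate before setting.
5. Change to monomer with initiators. Allow 45 minutes on ice and then 60 minutes at 37°C. Record the gel's diameter.
6. Heat in SDS denaturation buffer at 95°C for 90 minutes.
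7. Expand in water and stain for acetylated tubulin with centrin or CEP290. Let the gel expand fully again before imaging.
8. Divide the final gel diameter by the starting diameter. Expect about 4.2.
9. Estimate local expansion by dividing the connecting cilium's acetylated tubulin width by 201 nm. Expect about 3.8. This reference comes from mice and assumes that dogs share the same width, so it cannot also be used to test for a species difference in that width.
10. Verify that centrin sits inside the axoneme and CEP290 outside it. Then take your measurements, divide by the expansion factor, and report which factor you used.

You may glimpse ragged outer segments beyond the cilia. They are expected with this preparation and are no reason to discard a gel whose expansion and ciliary markers pass these checks.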